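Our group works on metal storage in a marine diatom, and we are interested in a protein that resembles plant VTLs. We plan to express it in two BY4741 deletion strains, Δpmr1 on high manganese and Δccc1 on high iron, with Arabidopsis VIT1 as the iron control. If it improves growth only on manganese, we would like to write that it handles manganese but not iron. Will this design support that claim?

It would not support the words "but not iron". That half of the claim would rest on a BY4741 Δccc1 negative, and this strain can miss active VTLs. Medicago truncatula VTL4 and VTL8 fail to rescue it, yet partially rescue Δccc1 in DY150, which derives from W303. The effect is known for those plant proteins on iron, so for a diatom relative it is a risk to check. It gives you no reason to distrust a properly controlled manganese rescue.

First, add DY150 Δccc1 and its wild-type parent. This is the change that matters most. If you cannot get them, try deleting CCC1 in another W303 strain, and show that VTL4 or VTL8 rescues it before believing any negative.

Second, express your gene from pYES2 in both iron-sensitive mutants, alongside empty vector, VIT1 and preferably one of the two Medicago genes. Success with VIT1 does not assure you that a VTL would register. Include both parents carrying empty vector.

Third, spot fivefold dilutions of the two sets together on synthetic galactose medium without uracil. Cover FeSO4 from zero to above 5 mM, including 5 mM itself, and make sure that everything grows at zero.

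Fourth, look for any repeatable advantage over the matching empty-vector mutant, since a real rescue may be well below wild-type growth. An advantage only in DY150 points to the background. An advantage in BY4741 also counts, at a dose that holds back the empty-vector mutant more than its parent. In either case, drop "but not iron".

Finally, if the Medicago control rescues DY150 Δccc1 and your protein does not, check that yours is made and where it goes in the cell. If both are in order, write that it confers manganese tolerance and gives no detectable iron rescue in an assay that detects a known VTL.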